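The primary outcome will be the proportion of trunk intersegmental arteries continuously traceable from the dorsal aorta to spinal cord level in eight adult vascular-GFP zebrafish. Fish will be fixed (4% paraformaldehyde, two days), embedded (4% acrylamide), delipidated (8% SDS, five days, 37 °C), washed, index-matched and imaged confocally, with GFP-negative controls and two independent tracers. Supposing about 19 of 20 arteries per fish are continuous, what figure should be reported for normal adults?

I first ask what hydrogel clearing relies on. It was developed largely on brain, which is soft, fairly uniform and unpigmented. An adult fish trunk has muscle, bone, connective tissue and pigment, so I wonder whether uneven swelling during five days in SDS could tear arteries where they pass the vertebrae. However, two days of fixation crosslinks their walls, the hydrogel supports them, and swelling mostly changes dimensions while preserving connections. That would matter for diameters or lengths much more than for continuity. The result also limits the damage: tearing creates gaps, and only about one artery in twenty has a gap from any cause. Processing is very unlikely to have manufactured continuous vessels along the correct anatomical route.

Next I consider visibility. SDS does not remove melanin or bone mineral, and some GFP signal may be lost, so a sound artery could disappear briefly behind pigment or a vertebra. GFP-negative fish would not reveal that, and both tracers would meet the same shadow. Again, though, this produces false interruptions, and can account for no more than the roughly five percent that failed. It would inflate the figure only if wholly invisible arteries were dropped from the denominator, which I can check against the segments surveyed.

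I would therefore report that about 95% of trunk intersegmental arteries were continuously traceable from the dorsal aorta to spinal cord level in normal adults, giving the mean and confidence interval across the eight fish and the number of arteries scored. True anatomical continuity may be slightly higher, so I would call the remaining 5% untraceable, without treating them as naturally interrupted vessels or correcting the figure to 100%.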